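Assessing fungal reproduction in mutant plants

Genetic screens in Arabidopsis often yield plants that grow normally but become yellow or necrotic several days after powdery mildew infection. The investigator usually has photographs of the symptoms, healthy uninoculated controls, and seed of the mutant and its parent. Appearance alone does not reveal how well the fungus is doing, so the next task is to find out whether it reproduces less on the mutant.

Inoculate both genotypes at about 100 conidia/mm² and stain leaves on day seven. Count mature conidiophores in random fields, dead and bare ones included, and divide by the area examined, since colonies merge.

Dose and timing matter because the fungus needs living cells, and a lightly infected leaf may die back later and less extensively. The customary five-day count on isolated colonies can therefore finish before resistance acts. Retain it, at about 1 conidium/mm², to test for earlier resistance. These settings rest on limited evidence, so check in a pilot that harvest falls about three days after lesions emerge.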